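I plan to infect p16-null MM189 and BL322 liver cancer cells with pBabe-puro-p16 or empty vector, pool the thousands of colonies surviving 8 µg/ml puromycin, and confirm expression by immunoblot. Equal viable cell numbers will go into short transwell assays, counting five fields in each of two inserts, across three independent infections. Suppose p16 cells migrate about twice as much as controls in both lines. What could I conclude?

My first thought is that a retrovirus can disrupt or activate genes where it lands, so the integration might be what changes migration. But each pool contains thousands of independent insertions, and the empty vector integrates too. To double the average, a rare insertion would have to take over the p16 pools or make its carriers extraordinarily motile, and do so across three infections and two lines while sparing the controls. That would be a fair worry with a single clone, but it is very unlikely here.

Next I wonder whether cell number could masquerade as movement. If the Rb pathway is intact, p16 should slow division, which would tend to leave fewer cells to count. With equal viable inputs and a short assay, there is also little time for growth or death to create a twofold difference. Slower-cycling cells may be larger, but counting cells rather than stained area avoids inflating the result.

I also consider whether growing out the pools favors cells that tolerate p16. It could, particularly if expression arrests many of them. However, thousands of surviving colonies argue against a few unusual escapers, and the immunoblot will show whether the population retains expression. Selection would have to enrich strongly for motility in both lines, so I find an effect of p16 the simpler explanation, especially if colony yields are broadly comparable and I use early passages.

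I could therefore conclude that ectopic p16 expression increases transwell migration about twofold in these two p16-null liver cancer lines. Its role as a tumor suppressor doesn't contradict that, since proliferation and motility are separable. The result would not yet tell me whether the effect requires CDK4/6 inhibition, occurs at endogenous p16 levels, or extends to invasion and metastasis.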